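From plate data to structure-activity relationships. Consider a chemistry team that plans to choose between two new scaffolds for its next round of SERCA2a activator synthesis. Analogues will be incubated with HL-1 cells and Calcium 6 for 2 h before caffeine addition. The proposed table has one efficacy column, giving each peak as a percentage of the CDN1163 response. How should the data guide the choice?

Build the table with two columns, amplitude relative to vehicle and half-decay, and fill both at every concentration. The first is the analogue's peak minus baseline, divided by the corresponding DMSO value. The second is the interval between the peak and the point halfway back to baseline, taken from a 3 min recording.

A single percentage conceals differences that chemists need to see. Under these conditions, CDN1163 increases the peak while lengthening half-decay with dose, from a few seconds to almost a minute. One series of cyclopropanol-bearing 1,4-benzothiazepines also increases the peak, yet keeps half-decay at a few seconds up to 50 µM. Neither pattern can be presumed for a new scaffold, and CDN1163 itself is a clean benchmark only if its decay is vehicle-like at the concentration used.

The cause of prolongation remains unresolved, so it should not disqualify a scaffold. The team should test the leading members of both families in an NADH-coupled ATPase assay on cardiac microsomes, then pursue the family with the stronger confirmed activity.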